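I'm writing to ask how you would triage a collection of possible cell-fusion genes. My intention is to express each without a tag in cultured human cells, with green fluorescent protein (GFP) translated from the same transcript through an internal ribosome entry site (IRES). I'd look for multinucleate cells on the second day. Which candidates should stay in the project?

The customary rule discards green, unfused cultures, but green proves only uptake and transcription. In human 293T cells, two species I rotavirus NSP1-1 proteins appear inactive from IRES constructs at about 48 hours despite fusing alone at 18. Your genes may or may not share that behavior.

Keep obvious positives. Compare every negative with its untagged gene alone at both times, using one backbone and equal DNA. Run empty vector, GFP and known fusion protein controls, trusting no negative unless the last works. Retain anything that fuses in either format.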